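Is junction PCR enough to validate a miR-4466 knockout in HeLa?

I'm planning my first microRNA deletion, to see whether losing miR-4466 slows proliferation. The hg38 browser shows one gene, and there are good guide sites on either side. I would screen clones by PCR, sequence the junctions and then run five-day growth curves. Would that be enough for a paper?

You also need to show that the mature RNA is gone. Your browser leaves out most ribosomal DNA, and those hundreds of repeats contain transcribed matches to miR-4466 and miR-1275, both annotated on chromosome 6.

That doesn't establish that the repeats produce either microRNA. For miR-1275, deleting the annotated gene removes the RT-qPCR signal in MCF-7 cells. Different labs reach different results, and the origin of mature miR-4466 is still open, so test your HeLa stock.

First, search the mature sequence against hs1, a complete assembly, and note each full-length hit as a candidate. Next, choose at least two clones in which sequencing confirms loss of every annotated copy. Measure mature miR-4466 by RT-qPCR alongside parental cells, using a spike-in and a target-free blank. The parent must sit well above the blank.

If plenty remains, don't describe the clones as null. Sequence small RNAs down to 16 nucleotides, since RT-qPCR can pick up longer fragments, and test the other candidates before naming a source. If the clones are indistinguishable from the blank, run your growth curves.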